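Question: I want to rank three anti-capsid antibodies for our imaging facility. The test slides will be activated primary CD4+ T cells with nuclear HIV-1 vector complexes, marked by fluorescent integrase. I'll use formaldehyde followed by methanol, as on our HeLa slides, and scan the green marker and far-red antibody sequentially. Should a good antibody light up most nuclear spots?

Best answer: Bleed-through is the usual concern, but sequential scans of well-separated dyes deal with that.

You are, however, probing a protein inside a complex, and antibodies report only surfaces they can reach. In oat grain, walls containing the polysaccharide xylan stay blank even after one masking group is removed, probably because another remains.

Your capsids are coated with host CPSF6, so expect weak staining that could make you reject good antibodies. Methanol or the CPSF6 competitor PF74 suffices in HeLa, but your cells need both. Validate each cell type separately.

Treat live cells with 15 µM PF74 for two hours, fix, then apply ice-cold methanol for ten minutes. Pilot shorter pulses and keep the shortest that works. Compare spot counts with DMSO-treated cells, since spot loss is disputed. PF74 can also move complexes, open capsids and expose DNA, so omit it when measuring those things.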